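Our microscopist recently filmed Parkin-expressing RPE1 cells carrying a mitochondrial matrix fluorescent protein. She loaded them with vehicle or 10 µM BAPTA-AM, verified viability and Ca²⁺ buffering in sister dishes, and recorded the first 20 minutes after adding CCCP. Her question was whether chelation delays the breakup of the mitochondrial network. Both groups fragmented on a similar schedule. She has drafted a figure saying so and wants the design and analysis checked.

A hasty verdict would reject this figure because it combines CCCP, Parkin and 10 µM BAPTA-AM, and would discard a usable result. That combination is troublesome when mitochondria are counted many hours later. The chelator can suppress general autophagic flux at this dose, so their persistence does not demonstrate a Ca²⁺ requirement peculiar to mitophagy. In that setting, LC3 blots with and without bafilomycin are needed to choose the concentration.

These movies end at 20 minutes and measure shape. Fragmentation occurs upstream of autophagic degradation and does not depend on it. She can retain the dose and finish the ordinary analysis.

1. Confirm that solvent, loading time, temperature and illumination were matched between groups.
2. Inspect the frames before CCCP addition to establish that both groups began with comparable tubular networks. Use dishes without CCCP to check that imaging alone does not break them up.
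3. Define fragmentation with one rule, such as the first frame in which most of a cell's mitochondria appear as short rods or spheres.
4. Hide the treatment labels and apply that rule to every cell. Record cells that never meet it as unfragmented at 20 minutes, and keep them in the denominator.
5. For each dish, plot the number of fragmented cells divided by the number followed against time. Read off when the curve reaches one half.
6. Subtract the vehicle time from the BAPTA-AM time within each independent experiment. Report the mean difference and its confidence interval, treating experiments as the replicates.

If the interval excludes a delay large enough to matter, her interpretation holds. The legend should state the concentration, since much higher doses, around 40 µM, reportedly inhibit fission. It can then say that 10 µM BAPTA-AM did not detectably delay CCCP-induced fragmentation.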